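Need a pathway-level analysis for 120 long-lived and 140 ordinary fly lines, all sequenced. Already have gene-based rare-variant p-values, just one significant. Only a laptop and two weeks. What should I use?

Use a rank-based gene set test on all your p-values. I'd choose fgsea in R, which runs in minutes and needs no individually significant genes.

1. Check that the gene tests account for population structure, relatedness, Wolbachia status and major inversions, and that the QQ plot looks reasonable. Drop genes with fewer than about five carrier lines.

2. Convert identifiers to current FlyBase IDs and load GO Biological Process plus KEGG or Reactome, keeping sets with 15 to 300 tested genes.

3. Rank by negative log10 p-value, run with scoreType set to "pos", and use a 5% false discovery rate.

4. Validate the top sets by shuffling longevity labels within structure groups and repeating the gene tests and enrichment about 1,000 times. This guards against gene size and linkage effects, which fgsea ignores. Time ten runs first, and start in week one.

5. Rerun without your significant gene, and check that the genes driving each set aren't one tandem cluster, a common trap with fly P450s and GSTs.

If you mainly care about a few pathways, such as insulin/TOR signaling or autophagy, prespecify them and run SKAT-O on their pooled variants, which lightens the multiple testing. Network propagation is better for unannotated modules, but with this little signal I'd try it only if time remains.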